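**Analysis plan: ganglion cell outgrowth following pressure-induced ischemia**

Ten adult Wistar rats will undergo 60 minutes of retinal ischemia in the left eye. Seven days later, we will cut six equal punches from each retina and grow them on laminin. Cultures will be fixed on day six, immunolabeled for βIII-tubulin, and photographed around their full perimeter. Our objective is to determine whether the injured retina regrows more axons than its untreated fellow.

A quick comparison of labeled area could report regeneration where none was gained. Ischemic explants release more astrocytes and Müller cells, some of which carry βIII-tubulin.

We will therefore add GFAP staining to identify glia. The primary outcome will be the number of slender, unbroken, tubulin-positive fibers lacking GFAP that cross a line 200 µm from the tissue edge. A masked observer will score them, using confocal sections to retain axons lying on glial processes. Counts will be averaged per retina and compared within rats. Any claim of increased regrowth will rest on these counts.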